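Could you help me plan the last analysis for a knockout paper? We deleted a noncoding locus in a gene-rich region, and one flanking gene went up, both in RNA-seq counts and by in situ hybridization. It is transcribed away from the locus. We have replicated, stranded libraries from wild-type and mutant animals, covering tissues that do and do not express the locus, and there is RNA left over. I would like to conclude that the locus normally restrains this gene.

Concluding that now could credit the normal locus with something the deletion created. Removing DNA can remove termination signals on both strands, letting surviving promoters make longer transcripts. An unannotated antisense RNA could run into your divergent gene and raise both counts and in situ signal without activating its promoter. Opposite-strand extensions may lower a neighbor's expression. The first three steps matter most.

1. In an expressing tissue, plot uniquely mapped coverage by strand for each genotype, through both flanking genes. Choose a scale that exposes weak intergenic signal.

2. Establish where wild-type transcripts really begin and end. Search for starts upstream of the annotation and for short antisense RNAs, with CpG islands as promoter clues. List those whose promoter survives but whose end is deleted.

3. Trace each beyond the deletion in the mutant, and see whether it drops to background before the neighbor.

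4. Count reads by strand in two windows present in both alleles: surviving promoter to first breakpoint, and second breakpoint to neighbor. Test the counts between genotypes. Then calculate abundance as reads ÷ window kilobases ÷ millions of mapped reads, and ask whether the extension is plentiful enough to explain the neighbor's gain.

5. Assemble the mutant reads de novo, looking for transcripts that cross the junction and join the neighbor. Verify them with strand-specific RT-PCR or long reads on your spare RNA. Such transcripts may not make protein.

6. Turn to the silent tissues. Readthrough should follow the surviving promoter's activity, so changes where it is off may reflect DNA effects, dissection, staging, or linked background.

If you find readthrough, describe an effect of this allele and leave normal function open. Restoring a terminator would test causation. If good coverage shows no extension, readthrough is unlikely, though you must still separate the roles of the RNA, its transcription, and DNA elements. The evidence for this artifact is limited, and neither its frequency nor its usual size is known.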